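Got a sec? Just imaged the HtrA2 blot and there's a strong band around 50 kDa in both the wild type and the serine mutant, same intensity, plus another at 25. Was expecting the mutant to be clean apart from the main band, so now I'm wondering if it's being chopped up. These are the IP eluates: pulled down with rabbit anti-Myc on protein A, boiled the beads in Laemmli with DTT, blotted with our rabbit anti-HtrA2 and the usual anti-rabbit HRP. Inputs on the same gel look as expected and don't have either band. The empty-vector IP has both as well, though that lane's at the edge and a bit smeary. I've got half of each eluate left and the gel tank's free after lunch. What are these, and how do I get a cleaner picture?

Those are almost certainly the heavy (50 kDa) and light (25 kDa) chains of your rabbit anti-Myc. Boiling in DTT released them from the beads, and your anti-rabbit HRP detects them directly. Their presence in the empty-vector IP, even a smeary one, and absence from the inputs both fit, so they aren't evidence that your mutant is being chopped up.

After lunch, rerun the eluates with the empty-vector sample away from the edge, and change the detection. In order of preference:

- Use a conformation-specific anti-rabbit HRP, such as TrueBlot or VeriBlot, which prefers your native primary to denatured IgG. Add fresh DTT and reheat at 95 °C for 5 minutes, because incompletely reduced antibody still shows up.
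- Probe with mouse anti-Myc and an anti-mouse secondary cross-adsorbed against rabbit, or with anti-Myc directly conjugated to HRP. This works well, but only shows species that retain the tag.
- Try protein A-HRP if that's what you can borrow, as it also favours intact IgG, though some heavy chain may remain.

A light-chain-specific secondary clears the 50 kDa region but leaves the 25 kDa band, so it's less useful for finding fragments.

Load only half of what you have left if the signal allows, and include a lane with about 0.5 µg of anti-Myc alone in the same sample buffer. If there's room for a duplicate of that lane, cut it off and probe it with your usual secondary only. Bands at 50 and 25 kDa there confirm the explanation.

Mature HtrA2 runs at about 36 kDa plus the tag, but the precursor is near 50 kDa and could be hiding under the heavy chain. Any band that survives the new detection and is missing from the empty-vector lane is worth taking seriously.

For the next IP, anti-Myc nanobody beads avoid both chains. Covalently coupled anti-Myc beads, eluted with Myc peptide or sample buffer without DTT, also greatly reduce them.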